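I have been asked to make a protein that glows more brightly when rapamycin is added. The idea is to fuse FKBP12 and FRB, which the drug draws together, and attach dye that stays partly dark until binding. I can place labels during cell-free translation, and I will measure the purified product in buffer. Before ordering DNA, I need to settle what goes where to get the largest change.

The familiar move would be to add two dyes, as can help in antibody sensors, and fuse the domains in either order. Both choices can cost me signal change here. My response is fluorescence with rapamycin divided by fluorescence without it, and a second dye in the linker lowers that ratio. A lone N-terminal dye also responds more with FRB next to it than with FKBP12. The likely explanation is that FRB's four tryptophans, against FKBP12's one, supply more quenching for binding to relieve, although the dye's position relative to the interface could be responsible instead.

So I want ATTO520, which outperforms tetramethylrhodamine and ATTO590, in a short N-terminal tag. After it come eight flexible residues, FRB, about fifteen unlabelled linker residues and FKBP12. I should expect only about 1.5-fold brightening, since most quenching survives binding.

If I am later given another pair, I will start with its more tryptophan-rich domain first and compare both orders. For this job, I am ordering the FRB-first template with one labelling site.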